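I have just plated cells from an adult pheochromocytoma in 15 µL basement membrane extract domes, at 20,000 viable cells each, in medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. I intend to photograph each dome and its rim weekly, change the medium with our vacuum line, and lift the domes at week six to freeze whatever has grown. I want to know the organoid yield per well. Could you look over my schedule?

Cover the whole well. From about day 14, organoids can emerge outside the matrix, while cells inside form a web that contracts into a separate dense cluster. You could miss the organoids and freeze that cluster instead.

Scan wall to wall at 4×, through the dome's depth, now and weekly. Feed gently by hand, checking spent medium for organoids. Count by location, excluding dense clusters from yield. At harvest, keep the medium and rinse the floor before dissolving the dome, then collect clusters separately. Evidence for this pattern is thin, so let your scans confirm it.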